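Dear colleague,

How can a dead enzyme seem to resist an inhibitor? Complex I purified from Yarrowia yeast sometimes brings along another enzyme that burns the same fuel, NADH, and ignores the inhibitor. The leftover activity is then attributed to complex I. Any shared readout invites that mistake, particularly once the intended source falls quiet.

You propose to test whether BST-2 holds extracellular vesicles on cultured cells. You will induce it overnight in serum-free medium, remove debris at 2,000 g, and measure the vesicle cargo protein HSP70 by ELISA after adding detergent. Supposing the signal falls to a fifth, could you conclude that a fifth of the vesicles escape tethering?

You too would be assigning a leftover signal to a single source, when anything untouched by the treatment remains in it. Vesicles are your complex I, BST-2 is your inhibitor, and soluble HSP70 could be your second enzyme. You might describe a resistant vesicle population that scarcely exists.

This is a suspicion borrowed from HIV-1 particles, where laboratories' results are themselves mixed. There, 5–8-fold less p24 in medium can mean roughly 20–40-fold less in pellets, probably because what remains is mainly free protein. Take your fivefold as a likely lower bound.

The enzymologists can switch to a selective substrate, but you need a physical separation. Pellet equal volumes at about 100,000 g, check that pellet and supernatant account for the input, and compare pellet HSP70 between conditions.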